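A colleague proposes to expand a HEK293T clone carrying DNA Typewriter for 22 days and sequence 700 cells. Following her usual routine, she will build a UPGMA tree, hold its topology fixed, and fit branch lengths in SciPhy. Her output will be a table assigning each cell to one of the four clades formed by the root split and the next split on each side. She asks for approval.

The plan is suitable for that table. Re-dating a fixed UPGMA tree causes trouble when its branching times feed a growth model, and in HEK293T it more than doubles the constant-rate estimate. Here the only output is clade membership, defined by the pattern of splits. Because the topology is held fixed, changing branch lengths cannot move any cell into another clade, and the assignments will be exactly those of the original UPGMA tree. There is no growth estimate to inflate. She should run her routine and export the table as proposed.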